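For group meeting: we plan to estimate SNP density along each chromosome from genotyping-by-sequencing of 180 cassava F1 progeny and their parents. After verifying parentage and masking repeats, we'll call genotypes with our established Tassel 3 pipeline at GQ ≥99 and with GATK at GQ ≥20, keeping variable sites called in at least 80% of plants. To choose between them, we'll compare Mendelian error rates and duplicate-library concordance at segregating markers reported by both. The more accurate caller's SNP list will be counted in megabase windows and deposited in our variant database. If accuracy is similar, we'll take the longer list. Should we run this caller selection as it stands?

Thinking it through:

The product here is a count of sites, so I need to know whether the comparison tests that those sites are real. Wrong parentage would inflate Mendelian errors, but that is being verified. The GQ thresholds look mismatched, yet the scores aren't equivalent across callers anyway, and comparing empirical errors is a fair way around that.

What does cassava itself do to the assay? It is highly heterozygous and retains duplicated genes from an ancient genome duplication, many of which will escape repeat masking. Reads from two copies can pile onto one locus and make nearly every plant look heterozygous. Such sites have good depth, pass the 80% filter and reproduce in duplicate libraries. Occasional miscalls can also make an invariant site look variable when there are 182 plants in which to make a mistake.

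Would the comparison see either problem? Mostly it wouldn't, because neither kind of site segregates properly, and restricting attention to shared markers removes each caller's private mistakes. Tassel's short tags and GATK's read-based calling are unlikely to make identical errors. Both could therefore look excellent on the shared set while one carries many false sites, and the tie-breaker would then reward it. A high GQ won't help when the reads confidently support a misalignment.

The plant also determines where reads arise, through its restriction sites and, with a sensitive enzyme, its methylation. Raw counts per megabase will partly map how much sequence was sampled.

I'm confident this selection can't establish which list is better, though I can't say which caller would win, so I wouldn't run it unchanged. I would judge each complete list, including sites unique to it, by the fraction whose progeny genotypes fit the ratios expected from the parents, and drop length as the tie-breaker. Then I would report the validated SNPs per callable base in each window.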